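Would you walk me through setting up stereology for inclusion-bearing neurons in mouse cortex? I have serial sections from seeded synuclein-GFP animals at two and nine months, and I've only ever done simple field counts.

I'd use the optical fractionator, which estimates total number without the bias that cortical shrinkage introduces into field counts. You'll need a motorised stage with a z encoder, a 60x or 100x oil objective and software such as Stereo Investigator.

Assuming 40 µm sections, take every sixth from a random start, aiming for about ten through your region. Stain for pS129, NeuN and DAPI. Call inclusions by intense, compact or flame-shaped GFP, setting thresholds on unseeded transgenics to exclude soluble and presynaptic signal. Score pS129 afterwards, since requiring it can miss a few inclusions, often in dying cells. Code the slides and outline the region at low power using fixed landmarks.

Start with a 50 × 50 µm frame, a 200 µm grid and a 12 µm disector with 2 to 3 µm guard zones. Measure mounted thickness as you go, and check that staining reaches the middle. Count each neuron once, when its nucleus comes into focus inside the disector without touching the exclusion lines. Tally total neurons on a coarser grid, and record NeuN-negative inclusion-bearing cells separately. Stain adjacent sections for GFAP, as inclusion-bearing astrocytes can far outlive affected neurons and may dominate by nine months.

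Divide your count by the product of the section, area and thickness sampling fractions to get the total.

Pilot two animals per age, adjusting the grid to give 150 to 200 cells each and a Gundersen coefficient of error below 0.1. If inclusions are sparse, count the whole outline. Without a stereology system, systematically sampled confocal stacks work with the same rules.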